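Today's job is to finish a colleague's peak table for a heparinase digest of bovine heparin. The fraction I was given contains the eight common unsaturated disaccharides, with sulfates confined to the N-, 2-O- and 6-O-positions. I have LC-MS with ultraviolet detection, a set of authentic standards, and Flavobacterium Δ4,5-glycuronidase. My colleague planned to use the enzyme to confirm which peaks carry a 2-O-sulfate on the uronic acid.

The plan depends on survival meaning 2-O-sulfation, so I should check that this holds for my compounds. It breaks down with 3-O-sulfated tetrasaccharides, which often withstand glycuronidase despite a free terminal 2-OH. Those call for Δ4,5 2-O-sulfatase and a comparison of ultraviolet maxima. My fraction, however, consists of the common disaccharides, with no 3-O-sulfate. The enzyme's behavior toward them is well established: it cleaves those with a free 2-OH and leaves the 2-O-sulfated ones. I can follow the plan as it stands.

1. I will split the fraction into two equal portions, adding glycuronidase to one and the same volume of buffer to the other. The standard mixture gets the same pair of treatments.

2. I will incubate them under the supplier's recommended conditions, allowing enough time for completion. The enzyme favors a 6-O-sulfated glucosamine, so I will judge completion by the susceptible standards that lack that group.

3. I will run all four samples with the same gradient and injection volume, following 232 nm. Cleavage destroys the unsaturated residue responsible for that absorbance, so susceptible peaks should disappear.

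4. I will inspect the standards first. The four without 2-O-sulfate should be gone, and the other four should remain. If susceptible standards linger, I will repeat with fresh enzyme or a longer incubation before reading the sample.

5. I will then record vanished sample peaks as having a free 2-OH and surviving ones as 2-O-sulfated. To complete each identity, I will match its mass and retention time in the untreated run to the corresponding standard. Retention matters because some of these disaccharides are isomers.

That is enough to finish the table. Adding a sulfatase incubation would use another day and more sample to answer a question that the routine digestion and standards already settle.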